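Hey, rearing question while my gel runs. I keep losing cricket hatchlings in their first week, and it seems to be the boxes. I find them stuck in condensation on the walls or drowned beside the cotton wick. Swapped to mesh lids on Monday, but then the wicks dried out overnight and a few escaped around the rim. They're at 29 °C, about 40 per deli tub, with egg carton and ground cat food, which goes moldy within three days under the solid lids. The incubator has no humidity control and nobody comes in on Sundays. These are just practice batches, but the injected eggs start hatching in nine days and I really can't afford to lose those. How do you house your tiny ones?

I'd keep the ventilation and use a bigger water supply with no exposed liquid. Fill a 50 ml tube, plug it tightly with cotton and wedge it on its side, with a paper ramp. It should last about a week. Use two per tub for Sundays.

For escapes, cut a window in a solid snap-on lid and hot-glue fine mesh over it, so the rim still seals. Start at a third of the lid and enlarge it if the walls fog. An open pan of water in the incubator will slow drying.

Line the floor with dry paper towel, keep the egg carton, and put a pinch of food far from the water, replacing it every two days.

Trial this over the weekend, then house the injected hatchlings at 10 to 15 per tub to spread the risk.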